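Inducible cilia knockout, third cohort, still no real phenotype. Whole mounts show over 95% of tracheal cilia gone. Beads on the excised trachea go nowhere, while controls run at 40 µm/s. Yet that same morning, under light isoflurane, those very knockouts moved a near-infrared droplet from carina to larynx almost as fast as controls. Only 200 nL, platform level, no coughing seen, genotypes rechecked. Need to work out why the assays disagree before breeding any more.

My best bet is that breathing is moving the droplet. The whole mounts and beads agree that the knockout works, and excision removes airflow, airway wall motion and the liquid supply from the lungs.

- Airways narrow on expiration, so air leaves faster than it enters and can push liquid toward the larynx without coughing. This adds little when cilia work but can give nearly normal clearance when they fail, so you can't subtract it as background. Even 200 nL makes a sphere about 0.7 mm across, which is substantial in a lumen of roughly 1 mm and far deeper than the normal surface layer.
- Capillary spreading or wicking along the cannula track comes next. Withdrawal can draw dye toward the larynx, and tracking the leading edge makes spreading look like transport.
- Liquid flowing up from the distal airways is less likely, but could carry soluble dye if cilia survive there. Stain the bronchi in tissue you already have.

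First, reanalyze the existing movies as kymographs and follow the intensity centroid. Steady movement of a compact spot suggests transport, whereas rapid broadening that slows down suggests spreading.

Airflow may not have this effect in every setup, so check it in three or four mice per genotype. Image a droplet during spontaneous breathing and another deposited immediately after anesthetic overdose, keeping the trachea in place, level and at 37°C. Cilia keep beating after death, so controls should still transport at close to their live rate. If movement stops only in knockouts, it depends on the living animal, most likely on breathing. If it persists, suspect spreading or delivery. You can confirm a breathing effect by varying the ventilation pattern, if your protocol allows.

You are also comparing two different tracers, so put the dye droplet on an explant and try the beads in vivo. Dye that moves on a knockout explant implicates the droplet itself.

If breathing is responsible, measure future cohorts immediately after euthanasia, with explant transport as the fallback endpoint. Sparse insoluble particles delivered dry or in a few nanoliters limit spreading, but airflow can still move the mucus carrying them. Hold off on extra breeding, and check the noses of existing knockouts, since mice with ciliary defects often have obvious rhinosinusitis with little lung disease.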